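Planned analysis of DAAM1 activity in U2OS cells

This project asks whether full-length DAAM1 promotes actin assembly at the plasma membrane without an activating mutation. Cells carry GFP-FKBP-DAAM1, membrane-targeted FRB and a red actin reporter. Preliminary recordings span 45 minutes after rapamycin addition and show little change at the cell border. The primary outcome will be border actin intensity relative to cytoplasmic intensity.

Scoring these recordings as inactivity could confuse failed delivery with failed assembly, since actin appears to retain DAAM1. We will therefore collect movies using 1 µM rapamycin plus 500 nM latrunculin A to release it. Once minute-by-minute imaging shows actin nodes and membrane DAAM1, expected around 15–20 minutes, cells will receive three quick, warm washes that remove latrunculin while maintaining rapamycin. Acquisition will restart immediately to catch regrowth. We will score actin only after confirmed recruitment, compare it with identically pulsed cells lacking rapamycin, and report the outcome as assembly during recovery.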